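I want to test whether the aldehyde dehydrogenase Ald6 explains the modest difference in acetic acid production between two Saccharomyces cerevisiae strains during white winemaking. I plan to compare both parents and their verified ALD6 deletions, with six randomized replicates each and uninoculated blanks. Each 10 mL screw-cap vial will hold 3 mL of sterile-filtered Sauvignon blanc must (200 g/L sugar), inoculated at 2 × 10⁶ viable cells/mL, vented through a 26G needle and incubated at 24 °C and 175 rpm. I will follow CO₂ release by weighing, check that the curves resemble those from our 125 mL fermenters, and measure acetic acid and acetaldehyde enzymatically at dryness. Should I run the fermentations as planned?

The replication, randomization and verified deletions suit a modest strain difference, so the main question is whether the vials reproduce white winemaking. Each holds 0.6 g of sugar and should release nearly 0.3 g of CO₂, which is easily followed on an analytical balance. The blanks will track background evaporation, and 3 mL is enough for both enzymatic assays.

Oxygen entry through the narrow needle should be small while CO₂ flows outward. However, each vial also starts with about 7 mL of air, containing roughly 2 mg of oxygen. That is over 600 mg per litre of must, compared with about 8 mg/L at air saturation. The expected 160 mL of CO₂ will eventually flush it out, but little is released during lag and early growth, when shaking will continually aerate the shallow liquid. Uptake of just 5% would supply about 30 mg/L, more than a typical deliberate oxygen addition in winemaking.

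That exposure bears directly on the trait. Oxygen changes redox balance, acetaldehyde supply and the demand for acetyl-CoA in lipid synthesis, and it can shift the contribution of mitochondrial Ald4 relative to Ald6. Using identical vials does not cancel the risk, because the parents and deletions may respond differently. A modest difference could be enlarged, erased or attributed to Ald6 under conditions unlike those in a cellar.

The proposed comparison of CO₂ curves would not exclude this. At such high sugar concentrations, yeast ferments even with oxygen present, and acetate accounts for so little carbon that it could double without visibly altering weight loss. Acetaldehyde might give a warning, but the plan has no fermenter values to compare it with.

I would therefore change the fill before running the full experiment. Increase it to about 8 mL, leaving room for foam, which cuts the trapped oxygen per litre roughly tenfold. Then run both parents in these vials alongside the 125 mL fermenters, and proceed with the deletions once final acetic acid, acetaldehyde and the parental difference agree between scales.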